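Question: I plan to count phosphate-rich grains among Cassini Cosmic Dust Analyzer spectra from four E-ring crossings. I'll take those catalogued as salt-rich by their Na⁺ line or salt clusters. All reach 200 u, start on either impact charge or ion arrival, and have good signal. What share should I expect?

Best answer: Your catalogue admits spectra partly on a feature that isn't always recorded. Such rules selectively lose whichever group has no other way to qualify. Similarly, when bacterial extracts are screened for nucleotide-binding proteins, selective binders can miss the cutoff, probably because of background binding, and retesting hits never finds them.

Here, triggering on arriving Na⁺ omits that line. Chloride- and carbonate-rich grains still qualify through their clusters, but phosphate-rich grains lack these and apparently drop out. Expect something near 1%, probably almost threefold too low, though the evidence is thin.

Tabulate subtype against trigger mode. If phosphate concentrates in impact-triggered spectra, roughly 36% of the class, use only those for both numerator and denominator. Give an exact binomial interval, and quote the unrestricted share as a low estimate.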